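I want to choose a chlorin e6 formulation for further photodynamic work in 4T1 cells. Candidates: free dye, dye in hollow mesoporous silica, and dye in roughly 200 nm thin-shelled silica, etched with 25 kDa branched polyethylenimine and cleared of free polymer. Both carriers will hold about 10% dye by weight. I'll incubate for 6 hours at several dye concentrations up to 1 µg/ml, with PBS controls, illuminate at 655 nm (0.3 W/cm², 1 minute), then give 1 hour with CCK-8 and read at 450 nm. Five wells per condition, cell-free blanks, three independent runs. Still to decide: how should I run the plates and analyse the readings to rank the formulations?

Let's start with what differs from the PBS wells besides photochemistry. At 1 µg/ml dye and 10% loading, we add about 10 µg/ml of particles. Even if a fifth of that were retained polyethylenimine, we would have roughly 2 µg/ml, mostly bound, for six hours. Substantial killing generally takes more, and both silica and unilluminated chlorin e6 should be well tolerated here. Dark toxicity is unlikely to change our ranking, and a matched dark plate will show its size.

Would optical background cancel? Chlorin e6 absorbs weakly at 450 nm, and so little silica scatters little light. Washing and formulation-matched blanks should leave a negligible error.

We can therefore run the comparison as planned. We seed paired light and dark plates equally, within the linear range of CCK-8, distribute formulations across interior wells, and keep serum content identical. Working in dim light, we dose for six hours, wash and replace the medium. We deliver a uniform 18 J/cm², including to PBS wells, and keep the interval before the one-hour CCK-8 incubation constant. After subtracting blanks, we divide by each plate's own PBS mean and average the five wells within each run. We then fit viability against log dye concentration and compare log IC50 values across the three runs, using area under the curve if killing never reaches 50%. We choose the formulation with the lowest illuminated IC50 and dark viability near control, reading that as the strongest early photodynamic effect per dose of dye.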